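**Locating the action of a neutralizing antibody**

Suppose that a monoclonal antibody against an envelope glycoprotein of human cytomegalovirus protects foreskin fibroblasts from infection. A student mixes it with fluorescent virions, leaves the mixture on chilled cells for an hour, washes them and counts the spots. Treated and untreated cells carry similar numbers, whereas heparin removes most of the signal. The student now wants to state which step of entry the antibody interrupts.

The step cannot be assigned until binding has also been measured at 37°C. Cytomegalovirus attaches in stages, and an assay on ice may mostly report tethering to heparan sulfate while missing firmer receptor binding. An inhibitor with no effect in the cold can halve the particles that warm cells retain. The heparin control shows only that tethering is detectable.

1. Take virus with separately labeled capsid and envelope. Incubate it for two hours at 37°C with buffer, a neutralizing dose of antibody, or a matched inactive antibody.
2. Divide each mixture among cold binding, warm binding and infectivity assays.
3. Bind the cold samples for 60–90 minutes on ice, then wash and fix.
4. Add the warm samples directly to cells at 37°C. After 20 minutes, replace the inoculum with medium containing the same treatment. Fix 100 minutes later.
5. Count every particle per cell, surface and internal, without protease stripping.
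6. Score capsids that lack envelope signal as penetrated.

From the warm samples, calculate two ratios:

A = treated particles per cell ÷ control particles per cell

P = treated penetrated fraction ÷ control penetrated fraction

Relative capsid delivery is roughly A × P. If relative infection is much lower, some of the block is unexplained.

Reduced cold binding indicates impaired initial attachment. Normal cold binding with low A suggests impaired stable attachment. Normal binding at both temperatures with low P supports a penetration block. These effects can coexist and can differ between cell types.

To check a later block, add antibody after cold binding, warm the cells and apply a brief polyethylene glycol pulse. Restored infection, without a boost in controls, implicates fusion or preceding uptake but leaves an additional attachment effect possible.

Evidence for the temperature discrepancy is limited, and its cause and generality are unproven. Include an early time course, since degradation could also lower warm counts.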